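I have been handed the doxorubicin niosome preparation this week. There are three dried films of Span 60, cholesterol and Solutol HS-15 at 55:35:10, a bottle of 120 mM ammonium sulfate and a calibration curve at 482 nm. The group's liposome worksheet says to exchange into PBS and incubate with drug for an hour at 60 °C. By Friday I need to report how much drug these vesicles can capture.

The worksheet uses heat to get drug through stiff phospholipids. My membranes already let it through at room temperature, and heating apparently dissipates their gradient, so I will leave the bath off. I will also replace PBS with pH 9 Tris, which should about double the measured capture, probably by leaving more doxorubicin uncharged.

After hydrating, sonicating and extruding, I will exchange into 0.1 M Tris, pH 9.0. Straight afterward, each 1.8 mL of vesicles gets 0.2 mL of 1 mg/mL drug in saline and goes into a dark drawer. At 15, 30 and 60 minutes, I will save some whole suspension and pellet another portion at 4 °C. Suspension and supernatant get equal dilutions in 1:1 isopropanol and Tris, with standards to match. The captured percentage is 100 × (1 − supernatant concentration/total concentration).

Tris-filled vesicles will show the sizeable uptake that needs no gradient. A spun tube without vesicles and a before-and-after total will reveal precipitation and degradation. These conditions have had little replication, so I will check all three films separately.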